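When does an experiment really begin?

Arabidopsis seedlings are loaded into small wells so that their daily rhythms can be recorded in darkness. Those left waiting there for extra days give weaker, later rhythms under identical recording conditions. Whether confinement or age is responsible is unknown.

Certain primate retinal cells respond less to faint flashes in darkness because their circuit suppresses weak signals. Earlier light probably loosens that suppression, so a second measurement in the same darkness can read higher than the first.

In both, the period before the measurement helps to set the result.

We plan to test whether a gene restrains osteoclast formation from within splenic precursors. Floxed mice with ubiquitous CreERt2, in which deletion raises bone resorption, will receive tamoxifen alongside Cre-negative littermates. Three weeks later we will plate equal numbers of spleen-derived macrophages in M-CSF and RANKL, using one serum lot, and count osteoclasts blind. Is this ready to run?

Here too, a uniform assay follows unequal pasts, which living material can carry forward.

| Material | Earlier difference | Shared test |
|---|---|---|
| Seedlings | Days in wells | Dark recording |
| Retina | Light exposure | Flashes in darkness |
| Precursors | Mutant or normal body | M-CSF and RANKL |

Marrow macrophages can form extra osteoclasts after body-wide deletion even when deletion in culture has no detectable effect, possibly through priming or enrichment in the animal. For spleen this is a suspicion, but the plan could credit the precursors' genotype with an effect wholly due to their surroundings. Waiting times can be matched for seedlings, whereas here the deletion itself creates the different past.

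Revise the plan before claiming an intrinsic role:

- Prepare macrophages from both genotypes without ever giving the mice tamoxifen.
- Split each preparation between vehicle and 4-hydroxytamoxifen, starting with 300 nM for 72 hours.
- Confirm target loss, then differentiate, including submaximal RANKL.
- Subtract the treatment effect in Cre-negative cells from that in Cre-positive cells.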